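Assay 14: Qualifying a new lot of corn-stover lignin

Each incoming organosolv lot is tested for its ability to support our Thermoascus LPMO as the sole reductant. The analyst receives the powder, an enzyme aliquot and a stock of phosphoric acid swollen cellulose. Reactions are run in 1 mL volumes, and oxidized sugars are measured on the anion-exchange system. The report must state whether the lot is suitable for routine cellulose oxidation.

1. Weigh 10 mg lignin per tube and store it dry. Do not rinse it, because that strips out the soluble phenolics thought to shuttle electrons.
2. Have the enzyme ready before wetting anything, or reschedule. Preparing warm lignin and cellulose suspensions a day early can make a good lot look poor, even if no liquid is removed.
3. **Add 20 mg cellulose (dry basis), pH 5 buffer and 0.5 mg enzyme together, making 1 mL.** Work at a quick, even pace so that all tubes have the same history.
4. Shake the complete suspension at 50 °C for 24 hours, since liquid and solid both appear to contribute.
5. Judge the oxidized peaks against enzyme-free and donor-free blanks, which reveal background. A 1 mM ascorbate tube confirms enzyme activity and will normally give more product.
6. Verify the timing effect locally, because its support is limited and inconsistent across laboratories. Compare replicate delayed and immediate assemblies after equal reaction times. Permit a delay only when the delayed-to-immediate ratio of blank-corrected oxidized areas is close to one or greater.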